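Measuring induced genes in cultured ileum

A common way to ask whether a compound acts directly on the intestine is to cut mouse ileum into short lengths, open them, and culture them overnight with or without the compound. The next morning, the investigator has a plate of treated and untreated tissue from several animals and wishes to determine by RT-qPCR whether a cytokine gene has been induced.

Harvest the medium as well as the tissue. Villi fall off overnight and may hold all the detectable induction, so the wall alone can seem unresponsive despite good RNA yield. Pool the medium with tissue and well rinses, centrifuge it (try 500 × g, five minutes, 4 °C), and confirm microscopically that villi have pelleted. Extract pellet and wall separately, since mixing dilutes the response. Compare each with its counterpart from an untreated segment of the same mouse, matched for Peyer's patches, because villi from patch-bearing segments may respond more strongly.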